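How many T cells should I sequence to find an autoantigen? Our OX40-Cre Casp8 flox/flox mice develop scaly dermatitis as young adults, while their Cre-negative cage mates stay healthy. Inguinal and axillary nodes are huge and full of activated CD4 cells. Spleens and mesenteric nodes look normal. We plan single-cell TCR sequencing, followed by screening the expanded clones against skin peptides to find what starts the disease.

Before buying any sequencing, establish that T cells start it. OX40-Cre also deletes across much of the epidermis and its follicles, and keratinocyte caspase-8 loss can itself inflame skin. Normal T cells then become activated downstream, so expanded clones would not prove an initiating autoantigen. Enlargement restricted to skin-draining nodes fits that explanation.

Test Casp8 deletion in sorted keratinocytes and T cells, as you cannot assume all alleles recombine alike. View a Rosa26 reporter in healthy skin as well.

Then cross onto a Rag-deficient background. If dermatitis still appears, even late, T cells are not required.

To locate the cause, transplant mutant marrow into irradiated, congenic, Cre-negative mice, with Cre-positive Casp8 wild-type marrow as the control. Make the recipients Rag-deficient if leftover T cells might suppress disease. Put wild-type marrow into mutant and control mice too. Confirm engraftment after eight to twelve weeks and watch for lesions.

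Go ahead with the antigen search if disease follows mutant marrow and purified T cells, and sequence those recipients. If it follows the host, investigate keratinocytes.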